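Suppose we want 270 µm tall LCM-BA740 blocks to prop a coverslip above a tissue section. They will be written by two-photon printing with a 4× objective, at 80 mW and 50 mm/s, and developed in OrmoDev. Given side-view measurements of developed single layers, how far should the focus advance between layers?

A single-layer height, h, records what survives of one pass anchored directly to glass. In a block, each later pass must also hold to its neighbour through development, which h never tests. Geometry suggests a step near h, but the usable step here is roughly h/5, probably because wider steps leave too little overlap. Those wider steps give short, distorted or missing blocks, even at higher power. Choose instead the widest step that leaves developed stacks whole and near design height. For these settings use 30 µm, giving 270/30 = 9 layers.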